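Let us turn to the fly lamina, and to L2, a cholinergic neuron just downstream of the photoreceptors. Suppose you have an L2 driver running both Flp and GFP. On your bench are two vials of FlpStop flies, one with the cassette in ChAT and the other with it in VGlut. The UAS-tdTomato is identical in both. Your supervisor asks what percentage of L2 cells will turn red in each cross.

You might give one number for both, since the reporter brings its own UAS. But ask whether L2 uses the surrounding gene. For ChAT it does, so predict roughly 70 to 95 percent. For VGlut, predict next to nothing. We think the reporter is silenced along with the locus, although that is still a hypothesis. So count red among green, and never equate dark with uninverted. And before you blame that second vial, cross it to nSyb-GAL4 with UAS-Flp. If other neurons light up, while ChAT labels L2, your tools work and your zero stands.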